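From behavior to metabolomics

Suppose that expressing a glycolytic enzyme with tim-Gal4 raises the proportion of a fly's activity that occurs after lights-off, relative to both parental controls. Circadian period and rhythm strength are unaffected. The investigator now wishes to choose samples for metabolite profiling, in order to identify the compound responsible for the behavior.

The customary choice, overexpressors versus parents, confounds the enzyme's action with the load of making protein. Unrelated proteins under tim-Gal4 can also shift activity while rhythms stay normal. Before profiling, therefore, record matched lacZ and luciferase expressers beside the enzyme cross and all parental controls. Score each fly's mean activity as (day − night)/(day + night). Pursue a metabolite only if the enzyme differs consistently from both unrelated proteins and its parents, and also from a catalytic mutant at comparable protein levels. Otherwise, there may be no responsible compound to find.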